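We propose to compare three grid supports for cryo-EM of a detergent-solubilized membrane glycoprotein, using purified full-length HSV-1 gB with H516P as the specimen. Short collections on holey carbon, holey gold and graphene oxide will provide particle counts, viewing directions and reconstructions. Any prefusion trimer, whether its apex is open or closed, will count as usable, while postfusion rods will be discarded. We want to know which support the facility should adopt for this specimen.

The specimen will remain H516P. This mutation traps full-length gB in detergent in the open, primed state, so it is the wrong choice when a project requires the closed trimer. Such work calls for wild type or S392C/A527C, with no central-helix proline. Here, either prefusion state is acceptable, and the construct only has to prevent the postfusion form. H516P does that well.

The work will proceed in six steps.

1. We will produce a single batch in Expi293F cells, expressing residues 31–904 with a signal peptide and an N-terminal 3×FLAG tag. Extraction will use 1% DDM/CHS at pH 8.0 for 2 hours at 4°C, followed by affinity purification and gel filtration.

2. Replicate grids of each support will be frozen on the same day. Protein concentration will be adjusted to give well-separated particles and recorded for every grid.

3. Each grid will receive equal microscope time, with the same magnification, electron dose and defocus range. The order of collection will be randomized.

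4. All movies will pass through one pipeline for motion correction, contrast transfer function estimation, picking and classification. Aggregates, damaged particles and any postfusion rods will be removed. Yield will be the number of retained prefusion particles divided by the hours of collection.

5. We will refine equally sized random subsets from each grid against the same low-pass-filtered reference, then record overall resolution and the spread of directional resolution. A cracked apex and a kink near residue 511 are expected for this construct and will not be scored as damage from the support. Maps will be labeled as open prefusion gB.

6. We will rank the supports with the grid as the unit of replication. The facility will adopt the one that gives the best resolution without a serious gap in views, and higher yield will break any tie.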